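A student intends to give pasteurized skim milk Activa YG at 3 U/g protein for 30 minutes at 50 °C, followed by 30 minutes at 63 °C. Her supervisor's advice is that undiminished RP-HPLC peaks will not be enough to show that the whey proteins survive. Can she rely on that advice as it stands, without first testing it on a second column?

Yes. A peak's area sums everything that absorbs at that retention time, so it measures a monomer only if the signal tracks that monomer. Under her conditions the link fails: whey monomer bands fade with dose while the peaks can grow. A second column would rest on the same assumption. Evidence of survival must therefore come from separating the proteins by size. She should skip the extra column, run non-reducing SDS-PAGE with treated milk next to identically heated enzyme-free milk, and claim preservation only if their whey bands match.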